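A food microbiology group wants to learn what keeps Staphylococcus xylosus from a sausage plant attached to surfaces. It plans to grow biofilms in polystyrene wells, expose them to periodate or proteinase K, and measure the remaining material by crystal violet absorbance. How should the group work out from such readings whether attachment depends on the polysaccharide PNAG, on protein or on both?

Staining falls only when a treatment releases material from the well. With blank-corrected absorbances, the fraction released is R = 1 − A(treated)/A(matched buffer), provided the buffer wells stain well above background.

An R near zero therefore has two readings: the target is dispensable, or the reagent failed to disable it. The second occurs with periodate in some PNAG-dependent clinical S. epidermidis grown in tryptic soy broth, even when a reference biofilm detaches. Findings vary between laboratories, and they do not establish the same behavior in S. xylosus, so check these strains directly.

Protease sensitivity cannot settle the matter, since one matrix can require both polymers. It follows that you need a reagent that cleaves PNAG itself. Apply 200 µl of dispersin B at 20 µg/ml in water for 30 minutes at 30°C, alongside the planned treatments, then rinse, stain and calculate each R.

If R for dispersin B exceeds replicate variation, conclude PNAG dependence, and call the matrix mixed if proteinase K also works. Rely on periodate only where both it and dispersin B release the biofilm.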